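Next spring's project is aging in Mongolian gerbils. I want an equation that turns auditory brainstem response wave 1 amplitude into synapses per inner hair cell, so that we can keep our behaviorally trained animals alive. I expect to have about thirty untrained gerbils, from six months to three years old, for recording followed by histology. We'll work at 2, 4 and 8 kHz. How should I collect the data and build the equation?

The loss I'm after is broad and age-related, which makes stimulus level worth choosing deliberately. In CBA/CaJ mice at 16 and 32 kHz, wave 1 predicts that sort of loss better at 60 dB SPL than at the customary 80. I can't assume the same for gerbils at lower frequencies, but recording only at 80 risks missing my best predictor.

I'll therefore take thresholds and record at 60, 70 and 80 dB in every calibration ear, starting with 5 ms pips and 512 accepted trials. After counting synapses, I'll fit one model per level and compare errors, leaving out one gerbil at a time. Then I'll do it again with age and response threshold in each model.

If 60 dB leads both times, it tells me something about synapses beyond age and threshold. If it leads only without them, I can use it for prediction but must leave specificity open, since removing age also removes real synapse variation. I'll use 60 dB for the trained animals if it predicts best, and keep our usual 80 if it never does.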